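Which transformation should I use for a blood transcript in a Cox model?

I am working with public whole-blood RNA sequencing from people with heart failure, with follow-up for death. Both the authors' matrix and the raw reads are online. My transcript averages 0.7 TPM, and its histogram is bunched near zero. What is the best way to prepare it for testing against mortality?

Most people start by trying different pseudocounts, but those leave everyone's rank unchanged. At 0.7 TPM, the ranks themselves may depend on the quantification pipeline, and so may your conclusion.

Choose a primary source before examining deaths, and obtain a separately processed second one. On the shared patients, calculate their Spearman correlation, scale each logged version to z = (x − mean)/SD, and run the same Cox model twice. Report the correlation and both hazard ratios with intervals. If conclusions diverge, retain the primary and flag its dependence on processing. Support for this comes from limited tumor data, so your comparison is the test for blood.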